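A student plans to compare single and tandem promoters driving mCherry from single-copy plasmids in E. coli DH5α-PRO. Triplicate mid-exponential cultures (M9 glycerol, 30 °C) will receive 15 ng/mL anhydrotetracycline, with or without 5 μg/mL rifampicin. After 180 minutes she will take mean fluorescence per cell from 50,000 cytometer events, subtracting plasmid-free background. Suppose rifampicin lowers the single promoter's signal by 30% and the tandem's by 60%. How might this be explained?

I first wonder whether treated and untreated cells are comparable. Rifampicin changes growth, size and protein dilution, so fluorescence per cell is not simply transcription rate. But these factors should scale both strains similarly, leaving the ratio of surviving signals, 0.40/0.70 or about 0.57, intact.

Background subtraction need not cancel so neatly, since rifampicin could alter autofluorescence. To create this gap, though, the error would have to be a substantial fraction of the reporter signal. With low red autofluorescence and induced mCherry, I doubt it is, and a treated plasmid-free culture would check that.

That leaves the promoters. Two independent copies should lose the same fraction as one. Rifampicin, however, lets polymerase bind while preventing extension beyond a few nucleotides. A polymerase trapped at the downstream promoter can therefore both silence it and obstruct transcription from upstream, while closely spaced promoters can also occlude each other. If output needs both sites clear, I roughly expect 0.7 squared, a 51% loss, and longer blockage or shared growth effects could bring that to 60%.

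My likeliest explanation is real interference between the tandem promoters, amplified by rifampicin-stalled polymerase. Varying their spacing and inactivating each promoter in turn would test it.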